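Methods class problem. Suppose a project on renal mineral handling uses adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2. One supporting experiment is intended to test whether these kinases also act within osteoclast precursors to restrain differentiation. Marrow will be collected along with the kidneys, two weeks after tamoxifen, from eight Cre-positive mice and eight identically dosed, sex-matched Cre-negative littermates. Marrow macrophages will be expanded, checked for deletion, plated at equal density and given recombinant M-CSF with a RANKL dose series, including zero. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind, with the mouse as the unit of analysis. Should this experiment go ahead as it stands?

I want a difference between these cultures to mean that SIK2 and SIK3 act within the precursors. Culturing knockout marrow supports that inference when the starting cells are comparable apart from genotype, so I need to consider what they experienced before harvest.

Both groups receive tamoxifen, which accounts for its effects on bone. Deletion is checked after expansion, so overgrowth by undeleted cells would be noticed. Blind scoring and analysis by mouse take care of observer bias and pseudoreplication.

The deletion, however, is body-wide. PTH signals partly by inhibiting SIKs, so removing them mimics sustained PTH action in kidney and bone. I expect raised calcitriol and calcium, increased RANKL from osteoblasts and osteocytes, and rapid bone turnover, possibly with stromal expansion in the marrow. I am unsure how severe this becomes by two weeks, but that is ample time for myeloid populations to change. The Cre-positive precursors will have come from a strongly osteoclast-promoting environment, which could enrich or prime responsive cells even if the kinases did nothing within them.

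Does expansion erase that history? Several days in M-CSF removes circulating hormones and much of the stroma, but it does not reliably reset precursor composition or priming. Equal plating matches cell number without matching the fraction ready to differentiate. The zero-RANKL wells reveal cells that differentiate without added ligand, but miss cells that are merely more sensitive to it. A shifted dose response would fit either explanation.

The risk of mistaking a systemic effect for an intrinsic one is too substantial for me to run this as it stands. I would take marrow from tamoxifen-naive Cre-positive mice, split each preparation between 4-hydroxytamoxifen and vehicle, and then use the planned deletion check and assays. Cells carrying CreERt2 without floxed alleles, treated identically, would control for drug and Cre toxicity.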